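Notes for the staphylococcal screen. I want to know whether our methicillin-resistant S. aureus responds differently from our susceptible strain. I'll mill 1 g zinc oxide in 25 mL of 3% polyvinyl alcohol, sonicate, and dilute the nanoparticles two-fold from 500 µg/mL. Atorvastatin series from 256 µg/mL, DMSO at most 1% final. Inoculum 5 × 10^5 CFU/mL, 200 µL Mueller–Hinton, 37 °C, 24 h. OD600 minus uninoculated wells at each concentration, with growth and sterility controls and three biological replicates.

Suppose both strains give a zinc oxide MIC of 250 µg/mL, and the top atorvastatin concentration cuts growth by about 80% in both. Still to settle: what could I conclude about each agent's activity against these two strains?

Let's start with what else goes into the wells, since either vehicle could in principle get credit for the inhibition. Our zinc oxide stock is 1 g in 25 mL, or 40 mg/mL. Reaching 250 µg/mL is a 160-fold dilution, which leaves about 0.02% polyvinyl alcohol. That polymer is essentially inert toward staphylococci at far higher concentrations, so it can't plausibly stop growth here. DMSO is at most 1%, which S. aureus generally tolerates with little change in overnight density. We'd need several times that to approach an 80% loss. A matched vehicle well would document this, but we shouldn't expect it to change the reading.

Next we have the optics. Zinc oxide scatters light, and atorvastatin may be hazy at the top dose. We subtract uninoculated wells at each concentration, which removes most of that. Particles may settle a little differently with bacteria present, blurring partial inhibition, but that is unlikely to make a fully grown culture read as no growth.

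Then we ask what "the same" means on a two-fold series. Both strains grow at 125 µg/mL zinc oxide and fail to grow at 250, so a modest difference could hide within that step, while a several-fold one would show. Similar responses also make sense, because methicillin resistance comes from an alternative penicillin-binding protein, which offers no obvious protection against either agent.

So we can conclude that this zinc oxide preparation inhibits both strains, with an MIC of 250 µg/mL and no difference detectable at this resolution. Atorvastatin substantially but incompletely inhibits both at 256 µg/mL, so its MIC for complete inhibition is above 256 µg/mL. That is weak activity, far above therapeutic plasma levels. Our resistant strain shows no sign of responding differently to either agent, though these readings don't establish killing, and they describe these two isolates rather than MRSA in general.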